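Nitrate keeps appearing in mud treated with octyne, an inhibitor of ammonia-oxidizing bacteria, so other microbes must be making it all. That reading is tempting and can be badly wrong. The bacteria may retain much of their activity at the standard dose, possibly because the mud absorbs the compound.

An equally tempting mistake awaits users of the Ai65F mouse, whose fluorescent marker is supposedly locked until an enzyme called Flp releases it. Glowing vessels in the windpipe look like evidence of Flp. They also glow in mice that lack it, through a leak that remains unexplained.

Whatever their mechanisms, both errors come from treating "blocked" as if it meant "absent".

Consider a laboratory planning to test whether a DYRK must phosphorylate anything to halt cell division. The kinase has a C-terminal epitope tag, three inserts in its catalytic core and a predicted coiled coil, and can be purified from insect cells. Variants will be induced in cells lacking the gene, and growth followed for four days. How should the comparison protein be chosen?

Any variant will be standing in for a total absence of activity, and a responsive system can turn a remnant into a full result. The mutation takes the place of the inhibitor or the lock, and growth arrest that of the nitrate or the glow. Should enough catalysis survive, the laboratory would declare phosphorylation unnecessary.

Habit suggests changing the ATP-binding β3 lysine to alanine, which silences most kinases. In a divergent DYRK, however, about half the activity can remain, and it is unclear how often. Such a mutant can still interfere strongly with the normal kinase's function in cells, while some much less active ones do not, so interference proves nothing about inactivity.

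The choice should come from a panel that also includes activation-loop and catalytic-aspartate mutants. Assay equal amounts together, under linear conditions, against wild type and a mock purification. Select a well-behaved mutant near background, then check its protein level and the cells' viability when scoring arrest.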